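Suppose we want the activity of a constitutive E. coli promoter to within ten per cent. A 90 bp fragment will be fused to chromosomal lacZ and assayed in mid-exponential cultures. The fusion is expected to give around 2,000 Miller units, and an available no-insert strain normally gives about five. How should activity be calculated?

The available blank has some activity itself, and subtracting such a blank understates an effect whenever the sample does not share that activity. An inserted fragment can have a lower background than the empty reporter, enough to erase a weak promoter from the results.

For this to matter, the signal must be comparable to the background. Here, even if insertion abolished the background entirely, the error would be five units in 2,000, or a quarter of one per cent.

The ordinary calculation is therefore sound. Grow independent cultures of both strains together, stop the reactions while colour development is linear, and report the fusion mean minus the no-insert mean, with its standard error.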